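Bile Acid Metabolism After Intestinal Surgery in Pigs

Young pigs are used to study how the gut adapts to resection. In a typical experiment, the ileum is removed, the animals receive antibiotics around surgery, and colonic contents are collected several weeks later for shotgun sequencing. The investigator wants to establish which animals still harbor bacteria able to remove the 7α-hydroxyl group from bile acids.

Gene counts arise when short DNA fragments are assigned to similar reference proteins, so related enzymes can be counted under one name. This probably explains why baiA, baiB, baiCD, baiF and baiH can appear together where secondary bile acids are nearly absent. Requiring their agreement offers little protection. The deciding marker should be baiE.

Search all eight Bai proteins, with decoy homologs, using references from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea AM58-8, Eubacterium c-25 and any known porcine carriers. Begin at 80% identity across 30 residues and two independent fragments per gene. Narrow databases miss producers, but the remedy is more references, since relaxed matching admits baiE-like genes outside complete operons.

Tabulate the genes individually. An animal is positive with baiE and either baiG or baiI, normally alongside the other five, and negative without all three markers. Inspect intermediate cases and let baiE settle them, because producers can lack either supporting gene. Shallow negatives remain weak.

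This rule rests on limited human evidence, so verify it against measured bile acids in some pigs.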